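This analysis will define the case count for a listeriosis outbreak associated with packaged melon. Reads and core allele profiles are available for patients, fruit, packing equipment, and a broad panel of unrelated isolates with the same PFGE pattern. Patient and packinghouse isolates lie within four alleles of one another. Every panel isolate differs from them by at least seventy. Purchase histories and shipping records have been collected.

We will apply the customary seven-allele cutoff and display the cluster with UPGMA. These tools can wrongly include an unrelated isolate when its distance from members overlaps the distances among them, in which case membership should rest on a rooted neighbor-joining clade. Here the outbreak spans four alleles and the closest outsider is at least seventy away, so the algorithm is unlikely to affect membership. Routine whole-genome confirmation will follow, and the final count will be reported with both distances and the purchase and shipping evidence.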